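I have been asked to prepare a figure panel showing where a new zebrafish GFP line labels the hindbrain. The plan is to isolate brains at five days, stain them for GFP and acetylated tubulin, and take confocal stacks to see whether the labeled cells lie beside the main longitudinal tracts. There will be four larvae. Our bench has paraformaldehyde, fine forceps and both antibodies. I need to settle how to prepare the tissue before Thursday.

Getting the brains out becomes a burden when there are dozens or hundreds to do. For that sort of job I would try fixing in 2% trichloroacetic acid and digesting briefly with collagenase, since larvae of this age can then shed their brains with a gentle swirl.

I have four, though. Dissecting them is one short sitting. Trying out the bulk route would take about ten spare larvae plus a few hand-dissected ones for comparison, so I would do just as much dissection and use more fish than the figure needs.

I will anesthetize the larvae, fix them in paraformaldehyde as usual and wash them in PBS. Under the stereomicroscope I will remove the eyes and skin and lift out each brain, leaving a little spinal cord to hold so that I never grip the hindbrain. Permeabilization, blocking and both antibody incubations will follow our normal whole-mount routine, and I will mount the brains dorsal side toward the coverslip. I am reserving the dissecting scope for Thursday morning and doing all four by hand.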